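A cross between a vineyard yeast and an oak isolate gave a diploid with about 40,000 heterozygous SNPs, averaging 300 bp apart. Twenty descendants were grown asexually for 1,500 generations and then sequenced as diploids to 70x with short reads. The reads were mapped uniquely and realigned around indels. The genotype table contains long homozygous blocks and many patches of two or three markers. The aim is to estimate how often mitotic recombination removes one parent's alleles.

A count of every patch would mix genotyping errors with recombination and could overstate the rate. The remedy follows from how a patch gets into the table.

A site is called homozygous when reads from one allele are missing or discounted. Suppose this happens wrongly with probability e at each of M markers. Independent errors would give on the order of M × e^k false runs of k markers, which makes even three markers look safe.

However, neighboring SNPs often share reads, so one alignment problem can affect them all. The expected number of false runs is really M × q(k), where q(k) is the chance that such a run starts at a given marker, and it can greatly exceed e^k. Since M is large and real events are rare, a small q(k) matters. More depth does not remove a systematic error.

Longer runs are harder to produce this way, so filter on marker count. Because q(k) is unknown, the threshold must be measured against haploids, which are easier to genotype.

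1. Use markers heterozygous in the ancestor and callable in all lines. Find runs homozygous for one parent, and check depth for deletions or chromosome loss.
2. Accept runs of at least ten SNPs before merging neighbors. Leave shorter candidates uncounted, with no mechanism assigned.
3. Sequence all four spores of a tetrad from several lines. Real homozygosity gives 4:0, whereas 2:2 or an occasional 3:1 contradicts the call.
4. For each SNP count, divide contradicted tracts by tested tracts. Choose the smallest cutoff at and above which none fail. Zero failures among n independent tracts bounds the error at roughly 3/n with 95% confidence.
5. Apply that cutoff to all twenty lines, divide by 30,000 line-generations, and show how other cutoffs change the rate.

Ten markers here span about 9 × 300 bp, or 2.7 kb, so real shorter conversions will often be missed. Ten also rests on limited evidence, which is why the spores matter.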